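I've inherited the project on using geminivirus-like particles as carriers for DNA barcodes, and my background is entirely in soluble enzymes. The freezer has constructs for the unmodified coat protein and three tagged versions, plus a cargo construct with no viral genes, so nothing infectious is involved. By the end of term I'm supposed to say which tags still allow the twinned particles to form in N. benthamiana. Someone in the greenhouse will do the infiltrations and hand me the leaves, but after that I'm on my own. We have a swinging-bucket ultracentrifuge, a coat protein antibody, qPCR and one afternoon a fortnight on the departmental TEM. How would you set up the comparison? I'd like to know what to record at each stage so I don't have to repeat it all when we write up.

I'd compare all four proteins side by side on sucrose gradients and score twins by TEM, since blots and qPCR can't establish shape. Count only pairs with a straight, full-width junction as twins. Protein that can't build that junction can still make "doubles", two rounded shells probably tethered by DNA, so counting every pair could pass a defective tag. Expect some doubles and singles even with unmodified protein.

Use three independent infiltrations, each including every coat protein with cargo, plus a cargo-only control. Check the cargo first: twins are favoured by a single-stranded circle of about 2.7 kb, and generating it normally requires Rep supplied separately. Practise on the unmodified version until you reliably see twins, and set your scoring criteria on those images.

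- At harvest, usually five to seven days after infiltration, record construct, plant age, Agrobacterium density, leaf mass and any necrosis. Start with 5 to 10 g.
- Grind cold in two to three volumes of the lab's established buffer, or try 100 mM sodium phosphate at pH 7 with protease inhibitors. Clarify at 10,000 g for 15 minutes. Blot total, soluble and pellet samples to separate poor expression from insolubility.
- Try a 10 to 40% sucrose gradient at about 150,000 g for two to three hours, adjusting after the pilot. Handle preps identically and avoid pelleting, which can break pairs. Record rotor, time, temperature, and each fraction's volume, refractive index and blot signal.
- Run cargo qPCR on DNase-treated fractions, with a standard curve and a free DNA control to prove digestion. Record protected copies per gram of leaf.
- Dialyse out the sucrose and stain with 2% uranyl acetate on glow-discharged carbon grids. Pool the same fractions for every construct, covering singles and pairs. Count about 300 particles per coded sample from random fields as twins, doubles, singles, ambiguous or irregular, saving raw images with pixel sizes.

TEM time is your bottleneck, so make grids while preps are fresh, store them dry, and plan on six to eight per afternoon. Give each prep one identifier across tubes, blots and images, and freeze an aliquot at every stage.

Report twins/(twins + doubles + singles), twins/(twins + doubles) and yield relative to unmodified protein for each infiltration. Before calling a tag a failure, examine its clarified extract too, and label poorly expressed constructs inconclusive.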